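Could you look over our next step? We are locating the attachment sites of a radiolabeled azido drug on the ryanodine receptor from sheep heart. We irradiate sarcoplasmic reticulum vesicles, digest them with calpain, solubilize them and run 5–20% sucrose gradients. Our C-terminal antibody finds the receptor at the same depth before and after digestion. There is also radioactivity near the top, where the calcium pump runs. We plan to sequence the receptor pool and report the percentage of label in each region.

Include those upper fractions in your sequencing, because some of that radioactivity could belong to receptor fragments traveling with the pump. Sedimentation varies roughly as mass to the two-thirds power, so losing a domain barely moves the peak, and your antibody follows only pieces bearing its epitope. Direct evidence for this kind of loss is limited, so test it as follows.

1. Prepare matched gradients of undigested vesicles and of digests labeled with and without excess cold drug.
2. Examine every fraction and the pellet by protein stain and autoradiography.
3. Identify competable bands at every depth by sequencing or mass spectrometry. This matters most, because the pump may bind your drug too, and neither competition nor position tells you whose fragment you have.
4. Add up each receptor fragment's competable counts across the gradient, allowing for aliquot size. Calculate percentages from their combined total, and compare that total with undigested receptor.
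5. Label and digest purified receptor, then load it without centrifugation. Labeled bands absent from your pool would suggest shedding, though purification itself can change labeling and cleavage.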